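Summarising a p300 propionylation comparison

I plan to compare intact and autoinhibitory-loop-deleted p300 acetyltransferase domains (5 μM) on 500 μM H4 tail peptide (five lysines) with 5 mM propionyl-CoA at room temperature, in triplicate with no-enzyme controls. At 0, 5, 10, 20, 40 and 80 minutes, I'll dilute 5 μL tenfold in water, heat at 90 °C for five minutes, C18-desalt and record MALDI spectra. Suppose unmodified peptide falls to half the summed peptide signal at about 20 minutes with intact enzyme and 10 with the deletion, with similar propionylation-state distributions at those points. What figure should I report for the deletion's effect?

Report that deleting the loop speeds propionylation about twofold under these conditions, shortening the time to half-depletion of the unmodified peptide signal from about 20 minutes to about 10. Calculate the half-time for each replicate and give the ratio with its uncertainty.

Enzyme and substrate concentrations are matched, so the ratio of times needed to reach the same extent of reaction gives the relative activity. Propionyl-CoA is also in ample supply, since one modification on half the peptide uses only 0.25 mM of the 5 mM, and multiple modifications would still leave most of it.

Propionylation neutralises lysines and can change how well the peptide desalts and ionises, so half the signal need not mean exactly half the molecules. However, you are comparing the enzymes at the same signal fraction and with similar distributions of modified forms. The two mixtures therefore carry essentially the same bias, and it cancels in the ratio of times. The twofold figure holds as a measure of relative activity without calibrating each species.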